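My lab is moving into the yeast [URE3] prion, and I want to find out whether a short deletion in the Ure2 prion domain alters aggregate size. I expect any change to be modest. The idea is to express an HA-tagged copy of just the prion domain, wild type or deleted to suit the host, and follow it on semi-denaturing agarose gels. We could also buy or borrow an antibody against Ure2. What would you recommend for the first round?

Get the Ure2 antibody and make your first comparison in cells without the fragment. Use matched Ure2 levels, a shared gel and several independent cultures.

My reason comes from Sup35. In strong [PSI+] 74-D694 yeast, a matching single-copy prion-domain tracer abolishes the small size increase caused by deleting residues 98–111. It doesn't hide every Sup35 mutant, and the effect isn't established for Ure2, so treat it as a possibility to check. If you used only the fragment, identical smears could mean either a harmless deletion or a concealed change.

If you'd like to keep your construct, run four samples together: wild type and mutant, each with and without its fragment, all detected with anti-Ure2. Keep it for sizing only if the difference holds its direction and rough magnitude over repeated cultures. Without a reproducible difference in the untagged pair, this test cannot approve the fragment.

Otherwise, when you need an epitope, try full-length Ure2 and confirm that it gives the untagged answer. Rest your size claim on the tracer-free cells.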